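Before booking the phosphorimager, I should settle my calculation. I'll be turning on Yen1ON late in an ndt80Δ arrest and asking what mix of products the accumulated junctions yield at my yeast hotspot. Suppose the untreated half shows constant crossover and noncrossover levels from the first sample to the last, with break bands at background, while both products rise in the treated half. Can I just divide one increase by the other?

Yes, I can. That calculation misleads when breaks keep arriving during induction, which is what tips Yen1ON toward crossovers at HIS4::LEU2. Rising products in the untreated half would have told me to halt breakage after junction formation and only then induce. In the case I'm picturing, both products are stationary and breaks are already at background, so a shutoff would have essentially nothing to remove. I'll divide the crossover increase by the noncrossover increase and take that as the outcome of processing the accumulated junctions.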